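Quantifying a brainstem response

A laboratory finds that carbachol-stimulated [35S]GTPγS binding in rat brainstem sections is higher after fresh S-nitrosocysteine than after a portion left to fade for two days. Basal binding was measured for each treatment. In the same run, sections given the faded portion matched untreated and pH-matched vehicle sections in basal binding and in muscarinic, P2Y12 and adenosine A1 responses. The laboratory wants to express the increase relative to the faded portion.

The planned comparison is sound. Spent S-nitrosocysteine misleads when what remains is itself active, as when a stock aged in light and air suppresses responses across receptors. This portion left basal binding and all three responses unchanged in the same assay, so it qualifies as a negative control. Subtract each treatment's basal binding, divide the fresh-donor response by the spent-donor response, and multiply by 100. Report the increase as an effect of fresh donor, and state that the control matched untreated tissue.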